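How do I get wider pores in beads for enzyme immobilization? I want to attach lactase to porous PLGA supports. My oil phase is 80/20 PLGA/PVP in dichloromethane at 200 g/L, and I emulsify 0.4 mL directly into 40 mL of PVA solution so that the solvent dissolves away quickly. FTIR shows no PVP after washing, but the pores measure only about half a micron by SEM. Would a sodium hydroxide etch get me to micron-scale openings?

Double your oil phase to 0.8 mL, keeping the same polymer concentration and the same 40 mL bath. That moves you from 1% to 2% v/v oil to water.

Keeping dichloromethane below its solubility, about 1–1.5%, sounds sensible, but it undershoots the volume you need. Pore size in your blend peaks a little beyond saturation, near 2–2.5%. Very fast hardening may trap PVP domains while they are still tiny, although that explanation has not been tested. Measure the oil carefully, because by 1.2 mL, or 3%, you can expect pores to shrink again or vanish.

These boundaries come from a narrow range of conditions, so locate your own peak with 0.6, 0.8, 1.0 and 1.2 mL. Image several beads from each batch before altering any other setting.

Etching your present beads will probably leave mostly submicron pores. Once the ratio is right, you can open pores further in 0.25 M sodium hydroxide and ethanol (30/70 v/v) for 0.5–3 minutes, followed by fiftyfold dilution in water. Five minutes risks destroying the cores.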